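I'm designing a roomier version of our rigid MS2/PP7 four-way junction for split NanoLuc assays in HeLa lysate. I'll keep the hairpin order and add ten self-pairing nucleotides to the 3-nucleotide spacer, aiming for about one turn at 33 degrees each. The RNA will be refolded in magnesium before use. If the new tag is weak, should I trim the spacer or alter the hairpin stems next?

Before either, check what you are counting. Twist accumulates per rung of a duplex, and a sequence that pairs with itself spends two residues on each rung. Counting residues therefore doubles the apparent rotation, and can make opposite sides look aligned.

Your ten nucleotides should give five pairs, or about 165 degrees. Expect very little light, probably because the reporter halves are turned apart. A small trim would leave you in the same trough, and neither stem changes nor flexible protein linkers are likely to rescue it.

Go longer. This junction treats about 8 added nucleotides as half a turn and about 18 as a whole one, where distance weakens the signal without eliminating it. Try additions of 16, 18, 20 and 22 beside the parent and your ten. Confirm the pairing by folding each full tag, compare them at equal RNA amounts, and keep whichever extension recovers most.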